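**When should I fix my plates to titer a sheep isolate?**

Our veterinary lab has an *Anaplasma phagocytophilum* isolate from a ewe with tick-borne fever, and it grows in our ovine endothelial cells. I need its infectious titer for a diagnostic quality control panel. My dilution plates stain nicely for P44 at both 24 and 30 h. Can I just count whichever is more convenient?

The natural choice is the later plate, since older vacuoles should be easier to see. Unfortunately, either plate could give a low titer. Vacuoles eventually export their contents, so you lose the ones founded by your inoculum and pick up small secondary ones. In RF/6A cells, that starts near 18 h and can cost you around three quarters of the count by 26 h.

Those figures apply to one strain in one host, so find your own timing. After infecting and washing, move supernatant to uninfected cells hourly and note when it first transmits infection.

Then set up new dilutions and add chloramphenicol at 34 µg/ml about two hours ahead of that time. Export depends on bacterial protein synthesis, so the vacuoles should stay put. If release begins at 18 h, for example, treat from 16 h until you fix at 24 h. Check that the vacuoles are still full.

Your titer per ml is mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ ml inoculated.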